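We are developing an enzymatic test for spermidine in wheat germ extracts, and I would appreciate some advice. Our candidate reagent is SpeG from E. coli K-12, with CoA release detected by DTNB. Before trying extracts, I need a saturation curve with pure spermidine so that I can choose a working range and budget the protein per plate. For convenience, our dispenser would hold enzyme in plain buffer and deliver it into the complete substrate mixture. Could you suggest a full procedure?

Put acetyl-CoA in the dispenser, and have the enzyme waiting in the wells with spermidine, which should accompany it through every dilution. SpeG has an allosteric polyamine site between subunits, and filling it beforehand may prime catalysis. For some SpeG, a polyamine-free start can understate efficiency by about three orders of magnitude. An error even a fraction of that size would distort your working range and protein budget.

1. Mix 70 mM Bicine pH 8.0, 40 mM NaCl, and 0.01% Triton X-100. Do not stabilize with albumin, which can accept acetyl groups.
2. In this buffer, combine tag-cleaved, reductant-free SpeG at 100 µg/mL with 4 mM spermidine. Keep portions at −80°C.
3. On the day, prepare 100 nM monomer in buffer with 0.4 mM spermidine, giving a trial level of 2.5 nM in the reaction.
4. Dilute this twentyfold into spermidine standards at twice their final concentrations, reaching 1.5 mM final. Include the roughly 10 µM final carryover in your calculations, as it will also contribute background to extract measurements.
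5. Hold 50 µL per well before starting. No duration is established, so find the point beyond which rates no longer change.
6. Dispense 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. React for at most five minutes at 22°C, adjusting time or enzyme for about 10% consumption, particularly in the weakest standards.
7. Quench with 100 µL of 6 M guanidine-HCl and develop with 100 µL of 0.4 mM DTNB plus 1 mM EDTA, each in 100 mM Tris pH 8.0. Read at 405–412 nm alongside thiol standards and matched enzyme-free blanks.
8. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is total spermidine and K is its half-saturating value, and compare with n = 1. Spermidine can remain cooperative after priming, so do not assume a linear calibration.

The benefit is not well established across homologs, and its mechanism is uncertain. Check it with an otherwise identical unprimed series, then write the addition order into your procedure.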